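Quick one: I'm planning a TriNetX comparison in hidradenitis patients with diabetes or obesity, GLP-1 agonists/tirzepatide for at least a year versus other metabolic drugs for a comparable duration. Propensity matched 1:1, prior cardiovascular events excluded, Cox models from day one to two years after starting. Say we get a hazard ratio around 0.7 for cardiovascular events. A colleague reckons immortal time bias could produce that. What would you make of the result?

I'd read it as roughly a 30% lower hazard of cardiovascular events among sustained GLP-1 or tirzepatide users, and immortal time is an unlikely explanation.

Your colleague is right that requiring a year of treatment guarantees survival through that year. That manufactures a benefit when one group gets the guarantee and the other doesn't, as with long-term users versus non-users. Your comparators must also stay on treatment for a comparable time, and both clocks start at initiation. Early deaths and dropouts are therefore removed from both arms, which lowers absolute event rates without giving either a head start.

For that selection to produce 0.7 on its own, it would have to remove about 30% of the GLP-1 arm's events over the full two years, beyond what it removes from the comparator arm. That would need much more stopping among patients who have events, yet a heart attack or stroke is usually a reason to continue a GLP-1 agonist.

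Report the 0.7 with its confidence interval as an observational association in patients who stayed on treatment for at least a year.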